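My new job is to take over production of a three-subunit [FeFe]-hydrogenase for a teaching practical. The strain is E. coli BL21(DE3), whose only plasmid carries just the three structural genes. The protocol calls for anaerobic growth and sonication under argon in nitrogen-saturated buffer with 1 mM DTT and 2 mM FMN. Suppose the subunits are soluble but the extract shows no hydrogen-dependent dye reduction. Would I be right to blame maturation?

I would question lysis first if a properly equipped strain gave inactive enzyme after detergent extraction, as happens with HydABCD and B-PER. But this protocol already uses protected sonication, with no detergent anywhere.

What matters here is that the plasmid carries only structural genes. E. coli has no HydE, HydF or HydG of its own, and without them it cannot build the active site. Comparing lysis methods would just give me two inactive extracts. Maturation is the right diagnosis, so I'll add hydE, hydF and hydG and keep the extraction as written.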